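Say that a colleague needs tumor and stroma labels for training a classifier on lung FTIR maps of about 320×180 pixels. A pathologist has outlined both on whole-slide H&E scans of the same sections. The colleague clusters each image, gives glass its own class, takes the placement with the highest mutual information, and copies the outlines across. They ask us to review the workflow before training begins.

The training labels depend on the placement, which is the weak step. Plain mutual information (MI) tends to peak in large background areas, and a separate glass class does not prevent this. A misplaced map inherits wrong labels or none.

Redo the placement at the infrared pixel size. Mark background from glass color in the scan and from low integrated absorbance in the raw spectra, before Mie correction makes it look absorbing. Cluster the tissue into eight spectral and ten stain classes. Then search from coarse to fine for the highest restricted mutual information, which penalizes tissue paired with background:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Take α = 0.25, with m the share of pixels that only one image calls background and b the share that both do. Include background in MI, keep one logarithm base, and zero the last term if b = 0.

Expect the full procedure to place roughly four in five such maps correctly. How much the penalty itself contributes is unsettled, so run a few known maps at both α = 0 and 0.25. If 0.25 finds them, use it to place the rest, and then transfer the outlines.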